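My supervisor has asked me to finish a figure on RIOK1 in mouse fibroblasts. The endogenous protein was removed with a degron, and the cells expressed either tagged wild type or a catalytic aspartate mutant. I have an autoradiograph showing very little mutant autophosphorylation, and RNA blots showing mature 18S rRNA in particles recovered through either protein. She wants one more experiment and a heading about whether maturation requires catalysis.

The usual first move would be to confirm low phosphate release and write "catalysis is dispensable". But I could get that result from a mutant that splits one ATP, permits maturation and keeps the products. Human RIOK1 D324A apparently retains ADP and a phospho-aspartate, though that is a structural inference.

I'll instead load purified mutant onto immature particles, supply alpha-labelled ATP for a single turnover, denature everything and measure ADP chromatographically against particles alone. Meanwhile, my heading will read "The mutant supports maturation", leaving both binding and one ATP cleavage possible.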